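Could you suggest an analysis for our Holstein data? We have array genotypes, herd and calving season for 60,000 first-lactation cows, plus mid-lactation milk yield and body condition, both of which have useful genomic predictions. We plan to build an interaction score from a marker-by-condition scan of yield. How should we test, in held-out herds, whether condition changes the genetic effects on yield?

Your proposed modifier is itself a trait of the animal, and the response may influence it. A variable like that can bring the response onto both sides of a regression.

Milk production draws on body reserves. If genotype governs how much condition each litre costs, condition contains a genetic value times yield. Your scan will recover that value, so multiplying its score by observed condition gives roughly its square times yield. The coefficient would be inflated, crediting condition with an interaction that belongs to yield. Neither fresh herds nor robust standard errors would remove this.

Multiply the interaction score by a polygenic score for condition instead, trained additively in the discovery herds and checked for accuracy in the others. Retain observed condition, the interaction score, yield's additive score and your covariates as main effects. Then exchange the traits, redo both scans, and correct for testing both directions. Support for this method comes mainly from simulations of unrelated individuals, and your cows will share sires. Keep close families on one side of the split, and simulate null and one-way interactions on your own genotypes, looking for about 5% false positives and reasonable power each way.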